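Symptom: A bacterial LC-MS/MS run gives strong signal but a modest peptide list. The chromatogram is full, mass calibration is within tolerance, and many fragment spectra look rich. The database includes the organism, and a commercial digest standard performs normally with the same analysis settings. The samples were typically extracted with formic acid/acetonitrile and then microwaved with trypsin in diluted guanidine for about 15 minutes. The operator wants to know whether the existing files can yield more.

Likely cause: The digest is dominated by long peptides that retain several tryptic sites. Searches restricted to two missed cleavages leave many of these out of the candidate list, so even excellent spectra fail to match. Inspecting the identified peptides will not expose the fault, since that list has already been filtered by the setting in question.

Diagnosis: Extract the precursor values from all MS/MS scans, assigned or unassigned, and plot their neutral masses as M = z × (m/z − 1.0073). After complete digestion, only a small minority should exceed 3,000 Da. A share approaching half or more strongly suggests partial digestion. Abundant highly charged ions are another sign, but the fault can occur with an average charge near 3+.

Remedy: Reprocess the existing files as follows.

1. Raise the missed-cleavage allowance to five. This is the essential change, and it commonly gives two to three times as many peptides despite the extra candidates. Stopping at three can sacrifice about a third of the attainable list.
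2. Increase maximum peptide mass to about 6,000 Da, and make sure length and charge filters admit the plotted precursors.
3. Run representative files at each allowance from two to five, with a constant 1% false discovery rate and no other changes. Extend the series if the totals are still rising.
4. Apply the smallest allowance close to the plateau to every sample from that protocol.
5. Verify that recovered peptides have the additional uncut sites and comfortably outscore decoys. Review some isotope envelopes for charge errors at high mass.

Prevention: A large recovery calls for better digestion. An hour at 50°C is a candidate that still needs testing. A cleavable surfactant may help, but do not assume that it makes a low allowance safe.

Limits: This guidance has limited support across organisms and search engines, and the benefit beyond five is unknown. Rely on step 3, and count proteins separately, as they may gain less.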